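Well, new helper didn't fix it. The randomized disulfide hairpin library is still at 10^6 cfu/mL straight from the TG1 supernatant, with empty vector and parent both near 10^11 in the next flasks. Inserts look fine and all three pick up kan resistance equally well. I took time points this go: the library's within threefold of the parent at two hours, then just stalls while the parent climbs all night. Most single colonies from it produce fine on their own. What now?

I'd produce in F-minus cells. Healthy single clones and a stalling pool suggest something spreading through the culture, possibly phagemids carrying harmful variants in through F pili, though that mechanism is unproven.

Transform DH5alpha with gene 3-deleted helper DNA, then electroporate purified library plasmid, aiming for threefold coverage. Grow overnight at 32 °C with 50 µg/mL ampicillin and 70 µg/mL kanamycin. Repeat each round, keeping TG1 for recovery and titering. Alongside, rescue a parent/library mixture in TG1. A yield far below the parent's share confirms suppression.

Lytic phage or antibacterial hairpins could also do this. Check for falling OD and debris, then spot tenfold dilutions of filtered library supernatant on TG1 and an F-minus strain, with parent supernatant as the control. Discrete plaques on the F-minus lawn mean lytic phage. Clearing that dilutes away without plaques suggests a toxic product. Meanwhile, quarantine the stock.

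For lytic phage, decontaminate, phenol-extract the library DNA and electroporate fresh, T1-resistant cells at full coverage. For toxicity, keep 2% glucose until rescue, then produce at 25 °C and harvest early. If titers stay low, rescue separate subpools on plates to contain any offenders.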